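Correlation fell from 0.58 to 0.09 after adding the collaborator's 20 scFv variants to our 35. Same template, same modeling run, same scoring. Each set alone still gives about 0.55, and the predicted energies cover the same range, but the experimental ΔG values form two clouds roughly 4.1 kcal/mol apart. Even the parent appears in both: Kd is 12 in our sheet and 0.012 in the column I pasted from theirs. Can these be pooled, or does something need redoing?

They can almost certainly be pooled once you fix the units. Your parent at 12 and theirs at 0.012 looks like nM versus µM, and a factor of 1,000 in Kd is 4.1 kcal/mol at 25 °C, exactly your gap. The modeling doesn't need redoing.

- Confirm the units from their original sheet or with the collaborator, including that all 20 entries use the same ones.
- Convert both sets to molar and recalculate ΔG = RT ln(Kd), with RT = 0.593 kcal/mol. At 12 nM, both parents should give about −10.8 kcal/mol.
- Replot with the points colored by lab. The clouds should merge and the correlation should return to roughly 0.55 to 0.6.

If a smaller offset remains, compare assay format, temperature and buffer, and use ΔΔG relative to each lab's own parent, which cancels any constant factor. In the unlikely event that their value really is 12 pM, measure their parent and two or three variants in your assay before pooling.

In the merged sheet, keep columns for source and original units, count the parent only once, and leave values reported as limits out of the correlation.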